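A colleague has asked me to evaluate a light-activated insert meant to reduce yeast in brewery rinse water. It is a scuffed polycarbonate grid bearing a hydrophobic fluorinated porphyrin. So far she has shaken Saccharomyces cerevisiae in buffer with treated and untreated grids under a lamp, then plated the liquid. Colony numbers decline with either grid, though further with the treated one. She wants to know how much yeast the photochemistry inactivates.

Before I take one decline from the other, I should ask where the yeast goes with untreated grids. It may simply lodge on the scuffed plastic. A fluorinated layer can almost remove that kind of loss for bacteria, instead of adding to it. If it does so here, subtracting the untreated result would make her insert look weaker than it is.

The evidence is limited to one bacterial strain and a different coating, so yeast needs its own check. I will set up at least three flasks for each grid type in light and three in darkness, matching scuffing, shaking, temperature and timing.

Each flask gives a log reduction, log10(first count / last count). I will find the light-minus-dark difference for treated grids, then subtract the corresponding difference for untreated grids, assuming independent losses.

If treated grids leave the dark count intact and the lamp adds nothing with untreated ones, photochemistry gets practically all the credit. If treated grids remove plenty in darkness, I will wash off and plate the attached yeast and compare total survivors.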